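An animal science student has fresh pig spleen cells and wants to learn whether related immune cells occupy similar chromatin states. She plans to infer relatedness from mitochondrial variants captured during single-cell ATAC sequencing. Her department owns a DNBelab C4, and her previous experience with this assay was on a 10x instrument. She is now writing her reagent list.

**What would most people reach for, and why does it disappoint?**

They would choose formaldehyde, as on 10x. On C4 it yields few mitochondrial fragments, perhaps because crosslinks hamper droplet PCR.

**What should she do instead?**

She should fix washed cells in 1 mL of precooled absolute methanol, on ice for 10 minutes, before rinsing and permeabilizing. Around half the fragments may then be mitochondrial, with better transcription start site enrichment.

**How certain is that benefit?**

Support is modest and cell types differ, so she should test both fixatives on one spleen before buying deeper sequencing.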